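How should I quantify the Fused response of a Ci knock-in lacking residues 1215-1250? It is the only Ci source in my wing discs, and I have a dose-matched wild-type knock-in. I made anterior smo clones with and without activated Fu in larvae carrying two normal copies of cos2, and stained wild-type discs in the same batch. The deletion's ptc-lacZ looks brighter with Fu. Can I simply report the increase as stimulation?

The usual approach is to subtract activity without Fu from activity with it, and its flaw appears when the clones lack Cos2. There, Fu can fail to stimulate, or even inhibit, Ci missing a site cluster, hiding its ability to respond. Your deletion does remove S1230, but your clones retain Cos2, so that problem does not arise. Divide clone intensity by the border intensity of your wild-type discs, take the difference, and test it two-sided. Report a reliable increase as stimulation by Fu, alongside the wild-type knock-in's response.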